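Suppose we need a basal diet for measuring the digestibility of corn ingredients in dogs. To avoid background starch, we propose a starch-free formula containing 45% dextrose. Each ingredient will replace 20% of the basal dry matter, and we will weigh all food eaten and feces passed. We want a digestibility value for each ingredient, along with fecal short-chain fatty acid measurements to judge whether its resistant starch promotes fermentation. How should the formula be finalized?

Start with what a collection measures. Apparent dry matter digestibility is D = (intake − fecal output)/intake, with both expressed as dry matter. If an ingredient makes up a fraction p of a mixture, then

D(mixture) = (1 − p) × D(basal) + p × D(ingredient).

Rearranging gives

D(ingredient) = [D(mixture) − (1 − p) × D(basal)]/p.

This requires the basal food to behave the same alone as in the mixture. With p = 0.2, each point of error in its value puts four points of error, in the opposite direction, into every ingredient estimate.

Now consider the animals. Starch-free food with about 45% dextrose gives Beagles diarrhea, with reduced intake and weight loss. A value obtained from sick dogs cannot be trusted to meet our requirement. The fermentation contrast shares this baseline, on which short-chain fatty acids run at about a third of the level on corn foods. Yet versions of one corn recipe differing fourfold in resistant starch give similar totals and microbiota. Outcomes are inconsistent from one laboratory to another, so both tolerance and the starch response need checking locally. The procedure follows from this.

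1. Feed the proposed basal diet to a few dogs for up to two weeks, comparing stool score, fecal dry matter, intake and weight with their values on ordinary food.

2. Look for scores of 3.5–4, with 1 meaning liquid and 5 hard. Stop for repeated scores under 3 or declining intake and weight.

3. If it fails, substitute pregelatinized starch as a candidate and repeat the test. Merely reducing the dextrose would also require retesting.

4. Assay resistant starch in the finished mixtures, include several levels, monitor tolerance throughout and compare every pair of diets.

5. Report any diarrhea, and calculate ingredient effects only from tolerated diets.

We therefore mix a pilot batch first, and give up the starch-free specification if the dogs cannot tolerate it.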